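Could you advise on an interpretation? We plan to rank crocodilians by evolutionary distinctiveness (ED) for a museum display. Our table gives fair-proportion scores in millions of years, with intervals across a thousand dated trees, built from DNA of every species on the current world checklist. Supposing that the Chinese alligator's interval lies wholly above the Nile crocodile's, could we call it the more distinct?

With any published ranking, I first ask whether some values were predicted from other cases, since predictions inherit the traits of their sources. In ED tables, that happens when species missing from the tree receive scores imputed from relatives. Genus means tend to run high and sharing relatives' ED runs low, so a gap between two species can reflect how each was scored. Labs report mixed results, and such entries need checking against complete trees before being ranked with the rest.

That problem requires a missing species, however, and your trees contain the whole checklist. Both animals were scored from their own branches by the same calculation. So yes, read the table as it stands. With that result, your display can say that the Chinese alligator is the more evolutionarily distinct of the two.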